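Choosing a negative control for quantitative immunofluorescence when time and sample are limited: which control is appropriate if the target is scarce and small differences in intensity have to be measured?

Use a validated knockout of the same cell type or tissue, stained with the complete protocol. It measures autofluorescence and nonspecific binding of both antibodies together, which is the background you need to know when the target is scarce. Choose a deletion that removes the epitope, ideally the whole gene with the transcript confirmed absent. Start codon edits and early frameshifts can leave a little protein, probably from a downstream ATG, and subtracting that makes every sample read low. If such a line is all you have, subtract a no-primary control instead and report the line's remaining signal as possible residual protein.

Process the knockout alongside your samples with the same fixation, antibody mix and acquisition settings, avoiding saturation. Subtract its mean intensity, and use the variation between replicates to judge the smallest difference you can trust. Aim for three independent preparations, with around a hundred cells per condition in each. To save material, label the knockout cells with a fixable tracking dye in a well-separated channel and mix them with the test cells on one coverslip.

If no knockout is available, use cells known not to express the target, accepting that their background may differ. An siRNA knockdown gives a better match and takes two or three days, but residual protein makes it evidence of specificity rather than a true zero.

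Omitting the primary is the quickest fallback and is worth one spare well, although it says nothing about off-target binding by that antibody. Isotype controls and peptide blocking cannot establish specificity either, so skip them when sample is short.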